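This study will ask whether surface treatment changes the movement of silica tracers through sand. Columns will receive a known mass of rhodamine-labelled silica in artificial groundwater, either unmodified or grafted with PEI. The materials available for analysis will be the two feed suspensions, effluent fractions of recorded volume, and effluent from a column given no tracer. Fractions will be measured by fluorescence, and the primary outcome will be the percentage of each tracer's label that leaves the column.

Each tracer will be quantified against its own feed suspension. A polymer coating can change brightness substantially, as adsorbed PEG-PEI does when it dims silica containing co-condensed FITC in near-neutral HEPES. Whether rhodamine with grafted PEI behaves similarly is not established, so separate calibration is a precaution. With a shared curve, any difference in brightness would be mistaken for a difference in transport.

We will first record the peak emission of both tracers at equal mass concentration in groundwater, using settings appropriate to the rhodamine label. Each feed will then be serially diluted in tracer-free effluent to span the expected concentrations.

Overnight rocking with one volume of 10 M NaOH per nine volumes of liquid will be the first preparation tried. We will adopt it if both dilution series give linear signals clearly above background, and otherwise read well-mixed suspensions. Fractions, standards and blanks will be prepared identically and measured together.

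Concentration will equal (signal − blank)/slope for the relevant tracer. We will sum concentration times volume across fractions, express the total as a percentage of the input, and compare treatments on that outcome.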